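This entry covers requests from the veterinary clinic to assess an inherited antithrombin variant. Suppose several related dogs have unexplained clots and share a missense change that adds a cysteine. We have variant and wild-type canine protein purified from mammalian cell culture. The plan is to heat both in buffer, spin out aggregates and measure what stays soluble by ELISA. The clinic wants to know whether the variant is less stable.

A report of "normal stability" based on matching buffer curves could wrongly clear this variant. A serpin variant can match wild type in dilute buffer yet be less heat-stable in 30% Ficoll. This is known for yeast-expressed Arg378Cys C1-inhibitor. For canine antithrombin it is only a risk, but the clots justify doubling the samples to check.

1. Prepare both proteins at 250 μg/ml in phosphate-buffered saline with 0.1% polyethylene glycol, with and without 30% Ficoll. This step matters most, because stability depends on the medium and the variant needs a wild-type comparison in each.
2. Heat aliquots for two hours across a range of temperatures. Keep a matched aliquot of each mixture at 4 °C as its reference.
3. Try bringing all tubes to the same Ficoll concentration, since Ficoll slows sedimentation and may affect the ELISA.
4. Spin at 10,000 × g for 20 minutes to remove aggregates. Measure supernatant antigen and divide by the matching 4 °C value.
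5. Compare the proteins within each medium. Confirm any gap seen only in Ficoll by native PAGE, so that the finding does not rest on one readout.
6. Before naming a cause, repeat with dextran and sucrose and look for cross-links on a non-reducing gel. Ficoll may mimic cellular crowding, or it or its trace oxidants may promote cross-linking through the new cysteine. A gap in dextran but not sucrose supports crowding. One confined to Ficoll or shared with sucrose points to a solute effect.
7. Name the medium beside every result, because neither a match nor a gap establishes what happens in the dogs' cells.

If Ficoll reveals a gap, keep both conditions in further work. If the proteins match in both, use buffer routinely and pursue the defect with activity and secretion assays at 37 °C.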